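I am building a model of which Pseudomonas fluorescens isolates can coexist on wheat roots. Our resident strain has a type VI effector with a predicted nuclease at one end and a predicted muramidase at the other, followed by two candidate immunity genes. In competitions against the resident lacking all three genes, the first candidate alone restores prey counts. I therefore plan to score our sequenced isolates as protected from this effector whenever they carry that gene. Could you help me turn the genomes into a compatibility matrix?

Test the scoring rule before building the matrix. A delivered, working domain can fail to kill the producer's species even without its immunity gene. Your counts would look the same if the muramidase killed other isolates and the second gene protected them. Repeat the mapping in another species.

1. Express each domain in laboratory E. coli, directing the muramidase to the periplasm. Use the secretion domain alone as a control. Toxicity indicates susceptibility, though it does not establish delivery.

2. Find the resident's other antibacterial effectors, ideally by comparing wild-type and secretion-deficient secretomes. E. coli lacks immunity to them, so their killing would mask yours.

3. Delete them and your effector, keeping immunity and structural genes. Confirm that this attacker secretes Hcp but kills no more than a secretion-deficient mutant. If deletions impair secretion, use catalytic inactivation.

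4. Add back empty vector, the full effector, or either single-toxin truncation with the whole secretion domain. Include a secretion-deficient control. Verify secretion of each construct and killing by the full effector.

5. Give both E. coli and the locus-deleted resident empty vector, either candidate gene, or both.

6. Compete at four attackers per prey cell for four hours on agar, adjusting until the full effector separates clearly from empty vector. Compare log prey counts within each species.

Assign a pair when only one candidate protects against a truncation. If a truncation kills neither prey, try other species or conditions before dismissing it.

Then score each domain separately in your matrix. An isolate susceptible to both needs both immunity genes, so mark those carrying only the first as unresolved until you have competed representatives. Evidence for resistance without immunity comes from very few effectors, and you cannot assume that other isolates behave like your resident.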